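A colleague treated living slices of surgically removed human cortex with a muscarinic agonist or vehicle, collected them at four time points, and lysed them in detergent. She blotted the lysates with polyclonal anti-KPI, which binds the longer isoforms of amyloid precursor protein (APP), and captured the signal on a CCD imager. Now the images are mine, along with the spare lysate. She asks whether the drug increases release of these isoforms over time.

Adding up everything at 100–130 kDa is tempting, but I could be plotting two different proteins. Cortex can give a KPI-reactive band around 100 kDa, perhaps APLP2 or immature APP, that is negative for both secreted fragments, sAPPα and sAPPβ. Few extracts support this, so I will check ours with antibodies to those cleaved ends, then box just the upper KPI band coinciding with their upper bands. Uncleaved APP can sit inside that box too. My time course will therefore show combined APP-KPI, and any claim about release needs cleavage-specific confirmation.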